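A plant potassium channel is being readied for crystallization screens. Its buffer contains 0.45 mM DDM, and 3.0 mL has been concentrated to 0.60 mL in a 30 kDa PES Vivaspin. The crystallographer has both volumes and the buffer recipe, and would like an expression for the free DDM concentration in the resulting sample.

Let volume nV at concentration c shrink to V. The remaining liquid originally held cV of detergent, and the departed liquid held c(n − 1)V. If a fraction f of the latter stays behind, adding and dividing by V gives final = c[1 + f(n − 1)].

Micelle mass versus cutoff suggests f = 1, but f is empirical and depends on device and starting concentration. For dilute DDM, expect roughly 0.6 here or on 50 kDa cellulose, but nearly zero on 50 kDa PES. With n = 5, this sample holds about 1.5 mM. Evidence is limited, so check f by assaying a buffer-only spin.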